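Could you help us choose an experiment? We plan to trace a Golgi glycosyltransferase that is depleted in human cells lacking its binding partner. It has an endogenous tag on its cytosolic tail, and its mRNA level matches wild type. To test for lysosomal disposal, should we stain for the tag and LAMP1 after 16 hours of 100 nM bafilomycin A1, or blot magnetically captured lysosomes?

Most people would first ask whether the gene has simply been turned down, but your unchanged mRNA answers that.

My concern is that you would be locating a protein under a drug whose target works in several places. When an inhibitor disturbs two processes that feed one measurement, both effects get charged to the better-known one. Neuroscientists meet this with S0859, a bicarbonate transport blocker that can also silence inhibitory GABA receptors, so that altered firing is wrongly blamed on transport.

Your second process is departure from the Golgi, which is acidified by the same pump as lysosomes. Sixteen hours of bafilomycin can restore a poorly retained enzyme in the Golgi itself, apparently by preventing its exit. The strength varies between cell lines, but you could see little overlap with LAMP1 and reject the very route that untreated cells use.

Choose the isolation, and keep bafilomycin out of it. Load wild-type and mutant cells with dextran-coated magnetite for 24 hours and chase for another 24. Give half of each E64d, leupeptin and pepstatin A during the chase, because unchecked digestion can leave too little protein to reveal delivery. Homogenize without detergent, capture the lysosomes and check for Golgi and ER contamination. Then compare both halves by blot, normalized to LAMP1. Use long exposures and keep the bottom of the membrane, where tagged stubs can reveal digestion that staining misses.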